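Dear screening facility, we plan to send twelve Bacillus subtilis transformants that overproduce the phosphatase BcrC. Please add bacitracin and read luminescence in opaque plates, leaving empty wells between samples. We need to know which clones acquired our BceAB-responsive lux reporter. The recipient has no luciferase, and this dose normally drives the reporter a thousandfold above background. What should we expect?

Light spilling between samples is the usual concern, but your opaque, spaced wells deal with that. We also noticed that you are reading a reporter in cells with an excess of a target-consuming enzyme. For unknown reasons, this can halve output nonspecifically even when growth is normal. Labs differ on this, so anyone inferring target dependence must check for a shift in half-maximal dose that drugs with other targets do not show.

Such dimming misleads only when brightness is given a mechanistic meaning. You are scoring presence or absence, and even a fivefold loss would leave a positive clone 200 times above background. Expect two clearly separated groups. We will do the single-dose reading as requested, and you can keep the clones that glow.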